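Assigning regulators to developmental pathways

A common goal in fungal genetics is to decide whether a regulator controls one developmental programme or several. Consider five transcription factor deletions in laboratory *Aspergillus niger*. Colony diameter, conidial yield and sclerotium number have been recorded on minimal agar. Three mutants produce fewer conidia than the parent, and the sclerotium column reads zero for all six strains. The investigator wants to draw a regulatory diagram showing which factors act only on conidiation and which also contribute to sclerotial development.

A count of zero can reveal a defect only when the parent gives a count above zero, and laboratory *A. niger* makes essentially no sclerotia on ordinary media. A diagram drawn from this table would label three factors as specific to conidiation without having tested the alternative.

The missing evidence requires separate plates. About 25–100 conidia of each strain are spread on malt extract agar containing 1% (v/v) Triton X-100 and grown at 30°C. Supplementing the existing minimal agar will not serve, because induction fails on both minimal and complete media. Sclerotia per well-separated colony are counted on day 6, and a further inspection on day 14 distinguishes delay from absence. Each of about three independent runs includes the parent on the same medium batch.

A factor earns a positive link to sclerotia when its mutant repeatedly falls below a responding parent while growing adequately on the detergent. Sclerotia on matching detergent-free plates suggest a repressing role. Conidial yields still come from plates without Triton. Because the mechanism is unknown, links inferred from detergent plates should be labelled "Triton-induced sclerotium formation".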